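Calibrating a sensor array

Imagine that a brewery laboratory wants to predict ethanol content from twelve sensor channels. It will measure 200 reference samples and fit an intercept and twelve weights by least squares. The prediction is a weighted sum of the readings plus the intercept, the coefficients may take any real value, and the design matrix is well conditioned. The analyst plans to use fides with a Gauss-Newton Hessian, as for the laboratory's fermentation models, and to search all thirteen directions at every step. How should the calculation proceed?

Searching every direction means solving the trust-region subproblem exactly. This can be a poor bargain for bounded, poorly identifiable biochemical ODE models. For those, in fides with Gauss-Newton or SR1, it usually returns fewer successful starts per gradient evaluation than a search of the gradient–Newton plane. Findings vary from lab to lab, so the fermentation models merit a check of both solvers from common starts.

The calibration, however, is linear in its coefficients and has no bounds. Working through the calculation shows why that settles the choice.

First, arrange the readings in a 200 × 13 matrix X whose first column contains ones, and put the reference ethanol values in y. The objective for coefficients β is f(β) = ½‖Xβ − y‖².

Second, choose any starting point, such as zero, and calculate g = Xᵀ(Xβ − y) and B = XᵀX. Expanding the square gives

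f(β + s) = f(β) + gᵀs + ½sᵀBs.

There is no remainder. The quadratic model is the objective itself, so no step within the radius Δ can lower the objective more than the exact solution does.

Third, solve Bs = −g. The well-conditioned design makes B positive definite and this solution reliable. If ‖s‖ ≤ Δ, take the step, which lands on the minimum.

Fourth, if that step is too long, solve (B + λI)s = −g, adjusting the positive number λ until ‖s‖ = Δ. Take this step instead. The actual decrease equals the predicted decrease, so the radius can grow. Recalculate g and return to the third step.

Finally, stop when the gradient is zero to numerical tolerance. The objective is strictly convex and has a single minimum, so multiple starts add nothing and there is no success rate to improve. A direct least-squares solution by QR factorization would give the same coefficients.

The analyst should proceed as planned, running the exact solver once and using the resulting thirteen coefficients as the calibration.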